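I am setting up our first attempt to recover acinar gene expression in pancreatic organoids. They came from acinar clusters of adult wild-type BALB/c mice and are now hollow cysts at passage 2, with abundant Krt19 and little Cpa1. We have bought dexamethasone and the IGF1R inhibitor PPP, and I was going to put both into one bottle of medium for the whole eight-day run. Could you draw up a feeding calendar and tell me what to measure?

Organoids like yours respond to dexamethasone and PPP in opposite ways at different times: the drugs launch the acinar program, then interfere with its maturation. Beyond day 4, each reduces Amylase mRNA, and the steroid reduces Cpa1 too. You therefore need two bottles, since using one would cost you much of the late enzyme increase.

Before starting, prepare a base without EGF. Supplement Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, N-acetylcysteine (1 mM), nicotinamide (1 mM), CHIR-99021 (4 µM), DAPT (5 µM) and CP-673451 (0.25 µM), plus JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Take particular care not to miss the nicotinamide. Bottle A is this base with dexamethasone (10 µM) and PPP (0.2 µM). Bottle B is the base alone.

- On day 0, save baseline RNA and move your passage 2 cysts into A.
- On day 2, refresh with A.
- On day 4, take another RNA sample, aspirate the medium fully and switch to B. This is the decisive step.
- On day 6, make another full change with B.
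- On day 8, harvest, reserving live wells to test amylase secretion with ceruletide.

Alongside these, keep one set of wells in A and another in B for the entire run, sampled on the same days. Judge all three by Amylase and Cpa1. Wells left in A will also lose Krt19 and Mki67, so those markers offer false reassurance.

Day 4 induction of Fkbp5, Tsc22d3 and Sgk1 tells you the dexamethasone is working. To check IGF1R involvement, replace PPP with 1 µM linsitinib in a few wells.

Look for the cysts to tighten into grape-like clusters, but do not expect a full return to fresh acinar expression. The mechanism is unknown and the timing has had little replication, so establish the gain separately for each of your mice.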